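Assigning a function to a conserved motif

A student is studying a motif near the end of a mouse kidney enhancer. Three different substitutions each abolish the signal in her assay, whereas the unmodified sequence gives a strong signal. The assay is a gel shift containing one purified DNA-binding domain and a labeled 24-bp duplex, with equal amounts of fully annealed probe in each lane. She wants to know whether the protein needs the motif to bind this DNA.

The reaction contains only one protein and one short probe. Substitutions can overstate a site's necessity when the readout is expression from a whole enhancer, where local damage may disable other, otherwise sufficient inputs. Such experiments call for comparison with a deletion of the surrounding region. Here there is no larger assembly to disable and no neighboring repressor, and binding is observed directly. The student should therefore read the missing bands in the usual way and report that binding to this probe requires the motif under these conditions.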